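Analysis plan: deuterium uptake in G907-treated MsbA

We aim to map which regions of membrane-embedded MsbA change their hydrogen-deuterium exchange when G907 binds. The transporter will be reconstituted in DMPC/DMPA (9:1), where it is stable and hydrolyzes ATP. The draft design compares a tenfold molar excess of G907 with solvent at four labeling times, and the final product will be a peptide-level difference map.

The lipids and dose must be settled before labeling begins. A tenfold excess of G907 lowers MsbA's ATPase activity in native-like POPE/POPG (4:1), but substantial inhibition in DMPC/DMPA requires about a 300-fold excess. The draft design could therefore yield a flat map from largely uninhibited protein, which we might misread as evidence that G907 leaves its dynamics unchanged.

1. We will reconstitute one MsbA batch in each of the two mixtures, at the lipid-to-protein ratio intended for exchange.

2. We will measure ATPase activity in both with solvent alone and with G907 at 10, 100 and 300 times the molar amount of protein. Temperature, preincubation time and solvent content will be identical, and each rate will be divided by the solvent-only rate in the same lipids.

3. If POPE/POPG responds at a much lower dose, as expected, we will adopt it. If both respond at a low dose, we will retain DMPC/DMPA. If neither responds, labeling will wait while we check the compound and the assay.

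4. Should sample handling force us to use DMPC/DMPA at a 300-fold excess, we will look for compound aggregation by light scattering and for bilayer damage by dye leakage. It is unknown whether either occurs at that dose.

5. We will prepare treated and reference samples in identical lipids, so that an effect of the membrane is not assigned to G907. We will also confirm that inhibition persists after dilution into labeling buffer.

6. For each peptide and labeling time, we will subtract reference uptake from treated uptake and judge the difference against replicate variation. Reduced activity does not prove full occupancy, so the measured inhibition will accompany the map.

Unless the titration indicates otherwise, labeling will proceed in POPE/POPG at a dose that clearly suppresses ATP hydrolysis.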